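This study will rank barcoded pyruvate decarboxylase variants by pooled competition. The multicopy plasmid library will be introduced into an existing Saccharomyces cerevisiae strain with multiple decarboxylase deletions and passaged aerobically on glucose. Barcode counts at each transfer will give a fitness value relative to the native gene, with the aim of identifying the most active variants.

Fitness will be interpreted only after the host has been qualified in separate cultures. Barcode frequencies report relative growth and cannot reveal a limit shared by the whole pool. In one inherited yeast host, such a limit gives pyruvate decarboxylases nearly equal growth rates over an approximately 30-fold activity range.

Absolute rates will therefore be measured in replicate, in the competition medium, for the wild-type parent and for the host with empty vector, the native gene or a known weak but functional variant. These controls detect masking but do not identify its source.

1. If native rescue reaches about 70% of the parental rate or more and clearly exceeds weak rescue, the competition will proceed.
2. If the outcome is intermediate, rankings will require confirmation by activity assays.
3. If the two rescues grow alike, variants will be ranked by extract activity.
4. If native rescue is far below wild type and pooled ranking remains necessary, the deletions will be remade with Cas9 in a healthy parent and qualification repeated.

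Final selections will be made on directly measured activity and product formation.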